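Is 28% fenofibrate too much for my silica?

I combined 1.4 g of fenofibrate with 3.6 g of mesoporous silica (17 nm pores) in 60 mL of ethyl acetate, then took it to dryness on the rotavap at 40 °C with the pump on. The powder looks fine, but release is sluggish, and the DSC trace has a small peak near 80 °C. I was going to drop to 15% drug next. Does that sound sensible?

Stay at 28% for now and evaporate hotter. Your peak suggests fenofibrate crystals outside the pores, but that need not mean the pores are full. At 40 °C the solution probably saturates early, so some drug crystallizes before the silica can adsorb it. Hot solvent holds it in solution longer.

1. Dissolve the same 1.4 g in 60 mL of ethyl acetate and add the 3.6 g of silica. Keep this solvent, because isopropanol tends to leave more crystals and powder from boiling acetone can deteriorate in storage.
2. Leave the pump off, vent the system and rotate at about 50 rpm. Heat the bath enough to boil the liquid at atmospheric pressure, which means 77 °C in the flask. This is the change that counts. A hotter bath with the pump running won't do it, because pressure sets the boiling temperature.
3. Carry on until you see no liquid, allowing up to about half an hour.
4. Now pull below 10 mbar for 30 minutes, then measure residual solvent. The best temperature for this drying is not established.
5. Run DSC and X-ray diffraction on fresh and stored samples. Melting at 60–65 °C suggests confined crystals, and diffraction can find traces that DSC misses.
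6. Follow non-sink dissolution of the old and new powders for two hours to catch any precipitation. Calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. A value below 50 means the profiles differ.

Then revisit the loading. With pores like yours, 20–30% is a reasonable range, whereas around 35% risks recrystallization on storage. That guidance comes from one silica at bench scale, so let your own measurements decide. Going straight to 15% would nearly double the powder per dose, quite possibly for no reason.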